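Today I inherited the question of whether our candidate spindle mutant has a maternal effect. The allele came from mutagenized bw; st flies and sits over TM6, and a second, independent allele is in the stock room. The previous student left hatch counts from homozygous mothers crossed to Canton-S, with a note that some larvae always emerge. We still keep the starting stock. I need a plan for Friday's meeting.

Above all, I must run both parental females and balancer sisters beside the mutants, then see when their embryos fail. The parent may hatch only about half its eggs, so it could match my mutant for an unrelated reason. The sisters give a healthy baseline but mask recessive background defects, which could overstate my effect.

I will combine the two alleles in the mutant mothers to complement unrelated induced mutations, and use Canton-S fathers throughout. After 48 hours at 25°C, I will score 300 to 400 eggs per genotype, taking hatch rate as one minus the unhatched fraction. My first comparison is between the controls. If they are far apart, hatching cannot establish a partial effect. If both hatch well, staging matters less.

For staging, I need short collections fixed about 50 and 90 minutes after laying, with at least 150 eggs per cross. After DAPI staining, I will use cycle ≈ 1 + log2(nuclei) through cycle 8 and judge later cycles from peripheral nuclei.

Next comes an ordinal logistic regression of cycle on maternal genotype, allowing for collection time. I will rank the three pairwise P values from smallest to largest and test them against 0.0167, 0.025 and 0.05, stopping at the first failure.

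The controls should show where the background acts. I suspect cycle 1, but the evidence is slim and the defect unmapped, so my slides must decide. I will remove embryos stalled there from every genotype, refit, and report both analyses with the fractions removed. I will not subtract parental losses as a fixed correction, since the lines may no longer share the defect equally.

If the controls then agree and the mutant differs from both, I can argue for a maternal effect. If it resembles the parent, background is explanation enough. A mutation acting at the excluded stage would escape this test and require outcrossing or transgenic rescue.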